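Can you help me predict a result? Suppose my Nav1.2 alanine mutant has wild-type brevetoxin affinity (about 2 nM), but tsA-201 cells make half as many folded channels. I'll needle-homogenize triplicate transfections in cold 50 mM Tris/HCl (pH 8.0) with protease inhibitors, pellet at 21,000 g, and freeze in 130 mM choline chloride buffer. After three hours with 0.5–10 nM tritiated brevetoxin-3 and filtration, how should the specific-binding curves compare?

If I imagine these curves misleading me despite tidy triplicates and sensible nonspecific binding, I look first at membrane preparation, since those checks can't see channels lost before the assay. Could the hypotonic Tris destroy a fragile mutant? Osmotic shock ruptures cells and vesicles, but the channels remain embedded in their bilayer, and cold Tris with protease inhibitors is an ordinary way to prepare them. To change the prediction, homogenization or freezing would have to inactivate a substantial share of mutant channels while sparing wild type. For a folded alanine mutant with normal affinity, I think that unlikely. Incomplete pelleting should likewise affect both preparations about equally.

Working back from the filters, I next consider whether free toxin matches what was added. Brevetoxin is lipophilic, so membranes and plastic take some up, and receptors could also deplete it. At 0.5 nM, an assumed 0.5 mL reaction contains 250 fmol, so specific binding would need to exceed roughly 25 fmol to remove a tenth. Modest depletion would slightly shift apparent affinity without erasing a twofold difference in capacity, and matching membrane protein keeps lipid uptake comparable. Nonspecific binding will be a larger share of the mutant's total, so I expect its points to be noisier, especially at 10 nM.

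I predict two curves of the same shape, with the mutant about half as high as wild type at every concentration, per milligram of membrane protein. Both should reach about 20% of their own maximum at 0.5 nM, 50% at 2 nM and 83% at 10 nM. Neither will quite plateau, so I would fit the maximum instead of reading it from the last point. The fits should give a Kd near 2 nM for both and a mutant Bmax about half that of wild type, and the curves should overlap when each is normalized to its own maximum.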